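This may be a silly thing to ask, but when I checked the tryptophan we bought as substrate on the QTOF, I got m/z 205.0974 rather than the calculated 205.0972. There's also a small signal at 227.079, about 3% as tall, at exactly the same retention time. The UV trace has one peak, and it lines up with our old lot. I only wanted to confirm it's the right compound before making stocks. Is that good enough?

Yes, that's good enough, so go ahead and make your stocks. The difference is about 1 ppm, well within the 5 ppm normally accepted on a QTOF. The signal at 227.079 is the sodium adduct of tryptophan, which forms in the source from traces of sodium in glassware and solvents. That's why it has exactly the same retention time. Together with a single UV peak matching your old lot, you have a sound identification. These measurements don't distinguish L from D, but the label and supplier's certificate are sufficient for that.

Tryptophan dissolves in water to about 50 mM at room temperature, but gets slow near that limit, so 20 to 25 mM is a convenient stock. For 25 mM, dissolve 51 mg in a final volume of 10 mL, with brief sonication or gentle warming. If you need 100 mM, add about one equivalent of NaOH and check that your assay buffer holds its pH.

Store aliquots at −20 °C, protected from light, and replace any that turn yellow. Make sure everything has redissolved after thawing, since crystals left at the bottom will lower the concentration you pipette.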